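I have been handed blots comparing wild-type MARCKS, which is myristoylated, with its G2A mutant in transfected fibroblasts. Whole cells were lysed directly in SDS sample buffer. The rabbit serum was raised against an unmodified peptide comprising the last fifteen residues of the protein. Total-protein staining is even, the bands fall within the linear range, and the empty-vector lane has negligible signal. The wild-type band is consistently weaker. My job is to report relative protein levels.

A hasty report blaming the weaker band on myristate would explain away a real difference in abundance. That worry belongs to sera raised against unmodified peptides near the N-terminus, which can miss the myristoylated form even after SDS treatment. This serum binds the opposite end of the protein, far from the lipid, so it should recognize both forms equally. I will quantify as usual by subtracting background, dividing each band by its lane's total protein, and comparing across replicates. The weaker band means that those cultures contain less MARCKS.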